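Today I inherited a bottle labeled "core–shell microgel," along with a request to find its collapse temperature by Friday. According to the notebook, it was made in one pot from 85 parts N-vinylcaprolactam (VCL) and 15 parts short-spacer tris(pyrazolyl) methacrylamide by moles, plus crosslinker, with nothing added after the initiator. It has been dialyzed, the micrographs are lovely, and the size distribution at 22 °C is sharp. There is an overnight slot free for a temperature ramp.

I may have no collapse to find. With several pyrazoles so near the backbone, this faster monomer can make lovely spheres while leaving VCL behind.

Before booking that slot, I'll compare sizes at 20 and 50 °C and run proton NMR on weighed dry material in CDCl₃ with an internal standard. The pyrazole integral gives comonomer content, and the remaining mass approximates VCL.

If both shrinkage and poly(VCL) peaks are absent, I'll propose a long-spacer methacrylate. Failing that, I'll add comonomer three minutes after initiation and measure how much enrichment remains.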